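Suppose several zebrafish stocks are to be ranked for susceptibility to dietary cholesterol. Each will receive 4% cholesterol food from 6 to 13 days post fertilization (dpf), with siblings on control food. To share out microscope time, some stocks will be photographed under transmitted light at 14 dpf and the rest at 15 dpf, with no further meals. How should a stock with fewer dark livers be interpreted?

The two imaging days give the stocks different fasts and different ages. That alone can create a ranking. At 14 dpf, expect clear livers in something like a quarter to a third of cholesterol-fed larvae, whether or not they have fasted. At 15 dpf, after 48 hours without food, very few are clear, although controls still are. Stocks imaged first can therefore appear resistant when they are not.

To prevent this, feed every stock twice daily through 13 dpf, fast both diet groups for 48 hours, and score blind at 15 dpf. Keep exposure and white balance unchanged between sessions, and normalize mean liver gray value to the muscle beside it.

The pattern holds in several stocks, though that experience comes from a single laboratory, so try one clutch of each unfamiliar stock first. If its diet groups overlap, check how the food was made and whether the larvae eat it, and examine lipid with Oil Red O before calling it resistant.

Spread the microscope work by staggering the crosses, and give every stock the full two-day fast.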